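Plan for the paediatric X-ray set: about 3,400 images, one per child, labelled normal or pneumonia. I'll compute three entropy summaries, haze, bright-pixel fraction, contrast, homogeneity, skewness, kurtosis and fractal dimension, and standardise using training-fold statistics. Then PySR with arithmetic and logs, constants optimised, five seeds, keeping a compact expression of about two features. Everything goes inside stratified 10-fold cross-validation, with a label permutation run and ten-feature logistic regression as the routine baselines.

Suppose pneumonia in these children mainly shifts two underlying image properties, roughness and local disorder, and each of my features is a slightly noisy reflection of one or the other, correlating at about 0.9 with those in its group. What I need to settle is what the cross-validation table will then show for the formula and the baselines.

The obvious expectation is that a formula with one roughness feature and one disorder feature will score about as well as ten-feature logistic regression, since the ten columns contain only two real signals. Both should clearly beat the permuted labels.

What could undo this is the price of keeping the formula short. A longer expression would win substantially if the omitted features carried a third signal, or if individual features were so noisy that averaging several helped a lot. The first is excluded by my assumption, and I can estimate the second.

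A within-group correlation of 0.9 means that about 90% of each feature's variance reflects the shared property. Averaging five features with independent noise raises that to about 98%, which improves class separation by only around 4 to 5%. As a rough illustration, an AUC of 0.90 with everything included would become about 0.89 with one feature from each group. Longer PySR expressions have only that same small gain available, and two features with arithmetic and logs can already accommodate simple curvature or an interaction.

With about 3,060 training images per fold, neither model should overfit much. There is one image per child, and scaling and formula selection stay inside the folds, so the comparison is fair. Different seeds and folds will probably pick different members of each group, with nearly identical scores.

The obvious expectation holds. The permutation row should show an AUC near 0.5, with accuracy around the majority-class rate at best. The compact formula and logistic regression should sit together above it, at a level set by how strongly pneumonia shifts the two properties. Logistic regression may lead by roughly 0.01 AUC, similar to the fold-to-fold spread, so the readable formula costs very little.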